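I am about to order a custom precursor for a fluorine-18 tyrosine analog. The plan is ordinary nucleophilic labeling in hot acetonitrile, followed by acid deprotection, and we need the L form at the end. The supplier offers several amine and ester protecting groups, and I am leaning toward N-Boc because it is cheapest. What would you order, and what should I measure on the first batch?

Order the N-trityl tert-butyl ester. It is the best bet for keeping one enantiomer, although its advantage may partly reflect differences other than protection. N-Boc tyrosine-type esters partly or almost completely racemize during heated labeling, probably because of base. If you must use Boc, choose the tert-butyl ester and elute the fluoride with tetrabutylammonium tosylate instead of hydroxide, which roughly halves the loss.

Resolve a racemic standard by chiral HPLC, then measure enantiomeric excess, 100 × (S − R)/(S + R), for precursor and product. Do this on the first batch, whichever you buy.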